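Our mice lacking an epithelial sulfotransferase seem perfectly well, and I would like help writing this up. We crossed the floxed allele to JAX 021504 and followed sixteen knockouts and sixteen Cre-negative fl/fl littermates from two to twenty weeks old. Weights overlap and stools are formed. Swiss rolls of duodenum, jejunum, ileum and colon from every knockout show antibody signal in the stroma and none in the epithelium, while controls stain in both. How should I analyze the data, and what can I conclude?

The natural first move is to compare the growth curves and report what they show, and here that is right.

A healthy conditional knockout can mislead when the driver leaves patches of normal crypts, which probably make up for their mutant neighbors. With Lsd1, for example, the constitutive Tg(Vil1-cre)20Syr line leaves such patches and the animals appear well, although complete deletion impairs growth. Results vary between laboratories, so anyone using these lines should check their own tissue. You already have that check. All four segments lack epithelial protein in every knockout, and the positive stroma shows that the stain worked. You can go straight to the analysis.

1. Plot each mouse's weight against age, separately for males and females, and check odd values against the original records.
2. Fit a mixed model with genotype, age, sex and a genotype-by-age interaction. Let age follow a curve, and include random effects for litter and mouse.
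3. Report the estimated genotype difference with its 95% confidence interval, both around weaning and at twenty weeks. State whether the interval excludes a deficit that would matter biologically.
4. Summarize stool as the number of animals in each group that ever had diarrhea. Count each mouse once, since repeated observations of one animal are not independent.
5. Give the driver's stock number, the diet and the housing conditions in the methods, and show representative images from the rolls you have.
6. Word the conclusion to match the precision of the estimate. If the interval is narrow and includes zero, say that epithelial loss of this enzyme has no detectable effect on growth or stool consistency through twenty weeks under your conditions. If it is wide, say how large an effect remains possible.

You do not need another driver or a new cohort to support that statement.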